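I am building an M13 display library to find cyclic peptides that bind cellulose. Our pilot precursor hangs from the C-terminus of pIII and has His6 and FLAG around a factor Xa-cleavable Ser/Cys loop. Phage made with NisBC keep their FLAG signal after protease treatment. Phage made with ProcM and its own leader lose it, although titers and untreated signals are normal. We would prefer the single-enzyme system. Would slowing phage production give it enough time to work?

I would change the epitope before changing the timing. Your C-terminal fusion already keeps the precursor in the cytoplasm with the enzyme before assembly. However, you carried FLAG into a new enzyme's substrate. This strongly charged tag can be acceptable to NisBC and still prevent cyclization by ProcM, however broad ProcM's natural range is.

Begin with two soluble precursors that differ only in carrying FLAG or the more neutral HA. Immobilize each by one tag, detect the other, and express the signal after factor Xa as a percentage of the mock-treated signal. Omit ProcM and mutate each ring residue to alanine to find the baseline. Check a threonine variant as well, since continued, weaker protection points to enzymatic closure.

If HA restores protection, return that version to the pIII C-terminus through a linker and repeat the assay on phage before diversifying it. If neither works, examine a natural substrate for 18 Da water losses and confirm its rings by fragmentation.

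This advice has a slim basis, and no safe charge or spacing is known. If you need FLAG farther away, test that placement directly.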